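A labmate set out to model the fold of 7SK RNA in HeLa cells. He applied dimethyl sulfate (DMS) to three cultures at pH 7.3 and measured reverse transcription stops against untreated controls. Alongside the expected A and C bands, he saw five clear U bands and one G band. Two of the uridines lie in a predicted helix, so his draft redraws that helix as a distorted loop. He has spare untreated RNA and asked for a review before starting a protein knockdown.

The reactive uridines come from RNA made in cells, where some U positions are really pseudouridine. Sequencing cannot tell them apart, but pseudouridine appears to react more readily with DMS. These bands therefore do not yet justify redrawing the helix. Support for the link is narrow and other labs' results are mixed, so he should test it on his own RNA.

He should first record every reproducible U and G stop above background and display them separately. Folding restraints should come from A and C, with G and U marked missing in that file alone. He can then compare the five uridines with known modification sites.

The essential experiment is mapping with the carbodiimide CMCT. Incubate about 30 micrograms of the untreated total RNA with 0.17 M CMCT in denaturing urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C. Precipitate, then incubate for four hours at 37 °C in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4. Adducts leave G and U but remain on pseudouridine. Map stops beside a control lacking CMCT. Widespread G and U stops suggest incomplete reversal, and positions with strong natural stops must stay unassigned.

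A site positive with both reagents is probably an accessible pseudouridine. CMCT alone suggests a shielded one, while DMS alone may reflect ordinary uridine in an unusual environment. DMS silence proves neither pairing nor lack of modification. For further support, he can probe an unmodified transcript beside identically refolded cellular RNA and look for bands confined to the latter.

Until then, the draft should say "possible pseudouridines" and give local environment as the alternative. In the knockdown he should follow the U and G bands too, since binding can hide them. A 1.5-fold change averaged over at least three experiments is the usual cutoff, though it does not prove contact.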